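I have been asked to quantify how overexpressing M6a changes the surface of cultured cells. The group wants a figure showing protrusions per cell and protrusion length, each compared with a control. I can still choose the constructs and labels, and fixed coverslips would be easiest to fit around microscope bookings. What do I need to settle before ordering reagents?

My first decision is which signal to trace. Putting DiI-C18 on everything sounds fair, but in fixed cells it only partly labels the tubules that tagged M6a reveals. I would risk underestimating exactly the structures being induced. Filipin and cholera toxin B are faint on them and often miss tips, while phalloidin misses their far ends in COS cells, L cells and hippocampal neurons.

I will therefore trace the tag on M6a. My control needs the same tag on a membrane protein that induces no tubules, at similar expression and surface delivery. Counting protrusions longer than 5 µm gives me a workable rule for both.

Red tags will leave room for NBD-C6-sphingomyelin if the group wants a shared stain. For that, I would fix in 4% paraformaldehyde for 30–60 minutes, then stain at 5 µM in PBS for 1–3 hours at room temperature. It fills tubules to their ends, although it does not concentrate strongly there and still needs validating for counts and lengths. Any anti-M6a goes on after fixation, since one antibody is known to collapse live tubules within tens of seconds.

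Next I need to know whether I can fix at all. In a cell line overexpressing another membrane protein, 4% paraformaldehyde removes roughly half the filopodia. I cannot assume that figure for M6a, whose tubules are visible after fixing, but I cannot assume complete survival either. Agreement between dye and tag would tell me nothing about protrusions gone from both.

So I will image the tag in about 5–10 live cells per group, exposing for thin protrusions and taking several frames. Then I will fix, stain if needed, and find those cells again. I will trace each channel independently, repeat some tracings, and reject any stain that misses tagged protrusions or tips.

If either group's tag counts or lengths fall by more than my tracing error and normal frame-to-frame change, I will measure both live with fast, gentle imaging. Otherwise, I will make the figure from fixed coverslips.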